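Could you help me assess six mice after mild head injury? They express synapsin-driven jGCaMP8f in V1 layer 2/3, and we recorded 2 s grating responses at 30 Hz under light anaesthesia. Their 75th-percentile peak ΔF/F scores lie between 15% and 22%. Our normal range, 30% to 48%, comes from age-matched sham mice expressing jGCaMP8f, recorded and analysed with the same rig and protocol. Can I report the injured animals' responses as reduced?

Yes, your existing range is the right comparison. Amplitude norms cause trouble when they are carried from one indicator to another. In 30 Hz grating recordings, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f despite its larger single-spike response, partly because brief peaks fall between frames. A range inherited from jGCaMP7f could make healthy mice look impaired.

Your shams, however, expressed jGCaMP8f and went through the same protocol. The sensor's kinetics and the frame rate are already reflected in their range, so no conversion is needed. Proceed as usual.

1. Apply your standard checks for motion, window clarity, expression and anaesthetic depth to both groups, preferably blind to treatment.
2. Keep one score per mouse, since cells from the same animal are not independent replicates.
3. Plot the injured and sham scores together, compare them with Welch's t-test or a rank-based test, and give the difference with a confidence interval.

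If the recordings pass those checks, report that all six injured mice have grating-evoked calcium responses below your normal range.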